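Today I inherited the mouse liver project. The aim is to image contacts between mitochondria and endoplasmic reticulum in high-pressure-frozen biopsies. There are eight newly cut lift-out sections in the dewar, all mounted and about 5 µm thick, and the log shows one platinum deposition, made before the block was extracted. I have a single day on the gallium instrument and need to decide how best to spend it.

That deposition preceded sectioning, so my tops are unprotected. Spending hours on low-current polishing would still leave curtains, apparently because bumps where the beam enters become furrows that the face coating inherits.

I should therefore cover the tops first, with around 20 seconds of organometallic platinum. Only then will I polish the leading faces at 1 nA and give them their own 60-second coat.

Labs have had varying success, and liver may behave differently, so I will inspect one polished face before continuing. If I see furrows, I will check whether the cap survived before reducing the current.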